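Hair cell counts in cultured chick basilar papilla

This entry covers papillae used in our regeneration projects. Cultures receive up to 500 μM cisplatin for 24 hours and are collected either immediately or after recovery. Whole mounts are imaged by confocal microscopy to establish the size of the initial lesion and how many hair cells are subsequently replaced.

Lesions are usually sized by MYO7A labeling, which risks mistaking temporary fading for death and its reversal for regeneration. High-dose cisplatin causes such fading in mouse explants, probably by suppressing translation.

1. Include phalloidin and a DNA stain, because they reveal cells that the antibody misses.
2. Base survival on bundles or cuticular plates with intact underlying nuclei, since preserved cells may be MYO7A-negative.
3. Repeat both counts 24 hours after washout, because the effect needs confirming in chick. If MYO7A returns while structural numbers stay level, record recovered staining rather than replacement.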